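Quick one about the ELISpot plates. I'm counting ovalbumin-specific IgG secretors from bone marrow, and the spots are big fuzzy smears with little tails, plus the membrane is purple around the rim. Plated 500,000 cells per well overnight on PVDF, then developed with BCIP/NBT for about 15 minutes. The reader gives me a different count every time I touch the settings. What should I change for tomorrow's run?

Your main problem is probably too much secreted antibody per well, made worse by overdevelopment and cells moving during incubation. For tomorrow, I'd change the following.

1. Shorten the incubation to 4 to 5 hours and run threefold dilutions from 500,000 cells in duplicate, aiming for 30 to 150 spots per well. Keep the top dose, since specific marrow cells can be rare.
2. Leave the plates unstacked and undisturbed, away from vibration and door slams. Tails usually mean that cells rolled while secreting.
3. Wash the cells two or three times before plating to remove free antibody.
4. Filter the substrate and stop with plenty of water once spots are crisp, often at 3 to 8 minutes.
5. Prewet with just 15 µl of 35% ethanol for under a minute, then rinse, since the purple rim suggests leakage or trapped reagent. After the conjugate step, remove the underdrain and wash both sides.

Include uncoated and no-cell wells. Purple rims without cells point to washing or reagents. If spots stay fuzzy at low density, increase the ovalbumin coat to 10 to 20 µg/ml overnight at 4°C, and titrate the conjugate down.

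Dry the plate overnight in the dark before reading. Exclude the rim, set thresholds using a negative and a well-separated positive well, and lock those settings for the whole experiment.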